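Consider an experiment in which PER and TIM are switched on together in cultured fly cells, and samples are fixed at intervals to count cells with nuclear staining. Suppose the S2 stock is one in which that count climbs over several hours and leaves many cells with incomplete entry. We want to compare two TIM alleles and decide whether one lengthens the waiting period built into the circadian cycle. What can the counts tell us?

Begin by measuring wild-type entry with and without added importin α1. The need for this follows from how a cell comes to be counted.

After induction, PER and TIM must accumulate and be carried into the nucleus until staining there is recognizable. Transport requires importin α1, in culture as in pacemaker neurons, and too little restricts it. The observed lag therefore combines production, any regulated waiting, and transport. A single time course cannot separate them.

If that lag were simply the clock's delay, shortening it should be accompanied by a change in the rhythm. Yet added importin α1 cuts the onset from roughly four hours to two in one slow subline, and makes entry more complete, while extra importin α1 leaves the period of fly behavior as it was. My own view is that those cells make too little, though I would not exclude the surplus forcing a regulated step. Either way, the lag can depend on the culture. Another subline achieves nearly complete entry unaided, so your stock needs its own test.

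To have importin present when the cargo appears, express it constitutively alongside inducible PER and TIM. To get transport, use the full-length protein, because the version missing the importin-β-binding domain binds TIM more strongly without delivering it. To keep the DNA load equal, give the comparison cells the same amount of empty vector.

Entry should still depend on TIM and its localization signal. Include PER alone and PER with signal-mutant TIM, both of which remain cytoplasmic even with the supplement.

Onset and extent can each change, so sample at two, four and eight hours after induction. Classification takes judgment, so work blind, assigning at least 100 cells per condition to nuclear, uniform or cytoplasmic classes.

If the time courses coincide, compare the alleles without added importin. If the supplemented one rises sooner or higher, compare both alleles under both conditions and report entry as sensitive to importin dose.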